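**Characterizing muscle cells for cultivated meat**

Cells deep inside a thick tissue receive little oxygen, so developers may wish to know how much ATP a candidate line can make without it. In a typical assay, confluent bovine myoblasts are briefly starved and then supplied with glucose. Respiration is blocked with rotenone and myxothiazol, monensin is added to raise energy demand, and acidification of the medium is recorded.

The usual first move is to convert all blank-corrected proton production into ATP. This may overstate capacity, because these drugs can leave sugar-free cells showing almost a fifth of the glucose signal despite standard corrections. That proportion rests on limited evidence, so measure it in your myoblasts. Treat glutamine-only and pyruvate-only wells exactly like the glucose wells, and report their apparent capacities, B, as fractions of the glucose capacity, G. Repeat downstream calculations with G − B. Since this subtraction is unvalidated, accept a candidate only if it qualifies under both calculations.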